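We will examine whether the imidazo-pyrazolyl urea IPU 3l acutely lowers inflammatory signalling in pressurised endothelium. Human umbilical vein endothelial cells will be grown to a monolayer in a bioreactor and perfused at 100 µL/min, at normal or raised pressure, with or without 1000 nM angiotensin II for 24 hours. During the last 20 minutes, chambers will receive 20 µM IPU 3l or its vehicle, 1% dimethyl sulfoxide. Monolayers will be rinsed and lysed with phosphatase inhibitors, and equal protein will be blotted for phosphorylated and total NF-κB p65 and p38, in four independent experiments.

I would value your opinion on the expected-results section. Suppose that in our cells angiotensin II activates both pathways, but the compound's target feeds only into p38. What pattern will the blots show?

The blots should show IPU 3l lowering phosphorylated p38 while leaving phosphorylated p65 elevated. In vehicle chambers, angiotensin II will raise the phosphorylated-to-total ratio of both proteins. With the compound, the p38 ratio will fall towards baseline, whereas the p65 ratio will match its vehicle control. Total p38 and p65 should be essentially unchanged by the compound. Expect the same selectivity at both pressures, although the starting signals may differ, and a smaller p38 decrease in unstimulated cells, where there is less to inhibit.

The timing suits this prediction. Phosphate on p38 turns over within minutes, so blocking an upstream input for 20 minutes can lower the signal even after a day of stimulation. That interval is too short to change total protein appreciably, and p65 keeps its own activating input.

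I considered whether 20 µM compound in 1% dimethyl sulfoxide could lower the signal simply by harming the cells. That would require severe injury within 20 minutes, which is unlikely. The solvent is the same in both arms, rinsing removes detached cells, and each phosphorylated band is normalised to its own total protein. Moreover, acute stress usually activates p38, while a collapse of ATP would tend to lower both phosphoproteins. Toxicity is therefore a poor explanation for this pattern.

The section can state that IPU 3l is expected to reduce p38 phosphorylation acutely, without a corresponding reduction in NF-κB p65 phosphorylation.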